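A food microbiologist would naturally assume that an isolate giving only one of two standard DNA fingerprints is a failed sample. However, some long-resident Listeria innocua clones never give the second, possibly because methylation blocks the enzyme. Excluding them makes a factory seem freer of persistent strains than it is.

Pharmacologists likewise expect excess drug to block labelling of a true site by a light-activated analogue. With weak, oily drugs it may not, perhaps because both fit in the pocket. In each case, a test modelled on well-behaved positives turns an unusual positive into an apparent absence.

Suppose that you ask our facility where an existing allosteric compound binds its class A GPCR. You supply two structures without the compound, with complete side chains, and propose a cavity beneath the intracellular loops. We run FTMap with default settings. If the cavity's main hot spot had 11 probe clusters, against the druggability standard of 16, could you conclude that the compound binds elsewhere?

That standard corresponds to the second fingerprint or the blocking test. It describes good sites in soluble proteins, and your cavity belongs to a class that often falls short. By dismissing it, you could send your mutagenesis to the wrong part of the receptor. The resemblance is one of logic only. Here the counts are probably low in part because other pockets compete for probes and neighbouring hot spots divide what remains.

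So you could not draw that conclusion. Intracellular and intrahelical GPCR sites bind potent ligands with as few as 7 to 13 clusters. Ask us for FTSite results as well, and for the cavity's rank in each structure. Retain it if either program puts it in the top three, or if it gets there when its adjacent hot spots are added together. Recovery may be poorer in structures lacking the modulator, so a miss leaves the question open. A pass makes the cavity a candidate, to be tested by mutating its lining.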